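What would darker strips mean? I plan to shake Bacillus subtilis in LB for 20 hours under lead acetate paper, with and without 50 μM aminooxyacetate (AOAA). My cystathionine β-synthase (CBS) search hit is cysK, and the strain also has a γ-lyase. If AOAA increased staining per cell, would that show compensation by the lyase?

Best answer: You would be explaining a net change by one drug's advertised action. Drugs that also hit a linked process mix its effect into the result. The calcium chelator BAPTA-AM, for example, can stall general autophagy, exaggerating calcium's specific role in clearing mitochondria.

Your second process would oppose the signal. CysK uses sulfide to make cysteine, and depends on the cofactor that AOAA attacks. Staining could rise with no change in the lyase.

So no, first suspect lost consumption. That is the likeliest reason why 50 μM AOAA raises H₂S in LB-grown Shewanella oneidensis, as deleting cysK does. To test Bacillus, delete and complement cysK, then measure H₂S per cell by methylene blue, with and without AOAA. A CysK sink should give higher release in the mutant, reversed by complementation, and little further rise with the drug, but check lyase expression too, because in this species CysK also helps repress sulfur genes, including the lyase's.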